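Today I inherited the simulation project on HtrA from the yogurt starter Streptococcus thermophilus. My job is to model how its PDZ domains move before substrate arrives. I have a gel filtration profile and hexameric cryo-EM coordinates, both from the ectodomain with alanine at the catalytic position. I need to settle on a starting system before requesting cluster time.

A rushed simulation could describe PDZ motions restrained by neighbors that the resting enzyme never has. The inactivating mutation can make an otherwise monomeric ectodomain assemble, although its generality is untested. Changing the residue back on screen keeps that assumed assembly, while refolding away ligands at the bench keeps the mutation. I will request matching wild-type protein, which may well survive purification, have its integrity and activity checked, and get both versions sized at equal concentrations without substrate. I will build whatever the wild type supports, even a single chain instead of the familiar trimer.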